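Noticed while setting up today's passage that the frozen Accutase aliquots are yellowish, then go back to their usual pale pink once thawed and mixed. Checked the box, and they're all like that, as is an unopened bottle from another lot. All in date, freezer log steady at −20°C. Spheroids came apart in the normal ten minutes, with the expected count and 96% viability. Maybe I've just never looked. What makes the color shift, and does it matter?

That color change is normal, and your Accutase is fine to use. It contains phenol red in a phosphate-buffered saline. As it freezes, the salts concentrate in the remaining liquid and the more basic phosphate salt crystallizes out first, so the pH drops and the indicator turns yellow. Thawing and mixing redissolves the salts, restoring both the pH and the pink color.

Your usual dissociation time, expected count and 96% viability show that the enzymes are working well. Keep thawing it in the fridge or at room temperature rather than at 37°C, and mix fully before using or aliquoting, because the contents separate unevenly during freezing.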